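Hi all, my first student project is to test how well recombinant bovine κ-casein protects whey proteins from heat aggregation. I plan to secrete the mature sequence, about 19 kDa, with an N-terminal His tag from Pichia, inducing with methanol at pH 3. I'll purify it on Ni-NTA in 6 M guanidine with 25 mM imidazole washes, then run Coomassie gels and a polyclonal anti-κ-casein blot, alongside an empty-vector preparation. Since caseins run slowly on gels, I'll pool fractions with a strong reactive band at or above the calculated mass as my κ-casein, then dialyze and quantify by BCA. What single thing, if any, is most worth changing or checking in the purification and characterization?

The protein first spends the induction in culture medium at pH 3. That suppresses some Pichia proteases but favors aspartic ones, and κ-casein is an open, flexible substrate whose Phe105–Met106 region is exceptionally sensitive to that enzyme class. Cleavage there or further along would remove some or all of the hydrophilic C-terminal tail, which helps keep κ-casein and its complexes dispersed. How much cleavage this culture will produce is unknown.

On Ni-NTA, with the load adjusted to the usual binding pH, guanidine and imidazole should remove most host protein, and the empty-vector preparation accounts for what remains. However, the tag is N-terminal, so shortened chains will purify alongside intact ones while their released tails wash away. The empty vector cannot reveal this.

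The gel only partly separates these possibilities. A polyclonal antibody can recognize both forms, and although a fragment of about 13 kDa may fall below the cutoff, longer ones need not. The slow migration that puts intact κ-casein above 19 kDa could also put a truncated chain at or above it, and yeast O-mannosylation could slow it further. A strong reactive band in that region therefore does not establish full length.

During dialysis, tail-deficient chains may precipitate or remain in mixed aggregates, and BCA will count whatever remains as κ-casein. Its modest protein-to-protein bias matters much less than this, because truncated material could protect poorly or even promote whey aggregation.

The main risk is thus testing a fragment under the name of the whole protein. The most valuable addition is intact mass spectrometry of reduced, desalted candidate fractions before pooling, accepting those dominated by the full tagged sequence, with allowance for 162 Da mannose increments.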